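Can two solutions with the same concentration of the same protein act differently? With alpha-1-antitrypsin, they can. Medium from blood cells exposed to some preparations curbs release of the inflammatory messenger IL-1β, while other preparations achieve little. A free thiol, whose abundance depends on purification, is probably responsible. More generally, a material's history can alter properties that its specification never mentions.

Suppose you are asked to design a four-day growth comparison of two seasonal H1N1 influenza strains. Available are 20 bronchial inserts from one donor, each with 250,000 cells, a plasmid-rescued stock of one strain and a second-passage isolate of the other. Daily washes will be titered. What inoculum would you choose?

Again, materials with different histories are to be matched on one measurement, which lets unmeasured differences masquerade as biology.

| Part | Protein experiment | Virus experiment |
|---|---|---|
| Matched quantity | Concentration | Infectious units |
| Differing history | Purification | Passage or rescue |
| Probable hidden variable | Free thiol | Defective interfering particles |
| Mistaken verdict | The protein is inactive | The isolate is less fit |

The match breaks down at the remedy. A thiol belongs to the protein itself, whereas separate particles seldom enter the same cell when the inoculum is small. The customary multiplicity of infection, 0.01, is not dependably small enough: an isolate can lag there and at 0.1, yet match a rescued virus at 0.001.

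Choose all three multiplicities, giving 250, 2,500 and 25,000 infectious units to three inserts each per strain. Fix 0.001 as primary, verify that every insert becomes infected, and test log titers for a strain-by-dose interaction, allowing for repeated sampling. Read a deficit found only at higher doses as a probable stock effect, to be checked with another preparation.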